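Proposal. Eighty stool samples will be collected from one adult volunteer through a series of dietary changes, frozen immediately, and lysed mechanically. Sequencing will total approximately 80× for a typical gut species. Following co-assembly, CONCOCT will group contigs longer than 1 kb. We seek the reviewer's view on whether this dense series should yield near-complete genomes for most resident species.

Review. Mixing strains from different people is the familiar objection to gut co-assembly, but you have a single donor.

My concern is how little information each time point carries. Sparse tallies fluctuate widely relative to their size, and software that treats their logarithms as bell-shaped can end up sorting the fluctuations.

At 1× per stool, CONCOCT faces this problem, with pseudocounts further bending the lowest values. You may recover fewer clean genomes than hoped, leaving a catalogue tilted towards abundant species.

Stretching a fixed budget over many samples can lower this binner's accuracy, although labs disagree on how generally it does so. Please test it on a simulated gut community, with your 80× shared among 5 to 80 samples. If accuracy falls, start from about ten contrasting stools at 8×, each profiled separately. Alternatively, retain the full series and fit a multinomial mixture to the raw read counts, an approach that can gain precision from added samples.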